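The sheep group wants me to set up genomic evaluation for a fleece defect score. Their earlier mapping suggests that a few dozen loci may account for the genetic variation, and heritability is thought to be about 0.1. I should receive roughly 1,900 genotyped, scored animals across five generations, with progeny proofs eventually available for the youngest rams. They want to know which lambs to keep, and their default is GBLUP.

The possibility of only a few dozen loci is my cue to include a tuned random forest. In simulated pig-like populations, it outpredicts GBLUP at about 50 additive QTL, most clearly with scarce, noisy records like ours, and loses its lead by 100. That advantage is not established for real traits or for tuning without true breeding values, so our own validation must decide.

I will train GBLUP, a forest and BayesB on the four older generations, doing all tuning within them. BayesB belongs in the comparison because a sparse linear model might obtain the same benefit.

I will then score all three in the newest generation against the rams' progeny-proven breeding values, since raw phenotypes could reward non-additive effects. Resampling the same rams for every model will give me uncertainty on the paired accuracy differences. I will also regress the proofs on the predictions, expecting compressed forest values that need rescaling before they enter an index.

If neither challenger beats GBLUP by more than sampling error, I will keep GBLUP. Otherwise I will adopt the winner, preferring BayesB if it matches the forest.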